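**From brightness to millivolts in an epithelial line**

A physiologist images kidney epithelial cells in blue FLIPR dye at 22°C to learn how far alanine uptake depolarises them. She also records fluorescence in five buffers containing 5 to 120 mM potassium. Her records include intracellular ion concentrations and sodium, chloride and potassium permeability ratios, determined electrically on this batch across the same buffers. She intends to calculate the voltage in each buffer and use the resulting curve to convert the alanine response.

Begin with what sets the voltage. For a membrane permeable to these three ions, the Goldman-Hodgkin-Katz (GHK) equation at 22°C gives

V = 25.4 mV × ln[(Ko + a·Nao + b·Cli)/(Ki + a·Nai + b·Clo)],

where a = PNa/PK, b = PCl/PK, and o and i denote outside and inside.

Next consider the light. Depolarisation lets more of the anionic dye enter the cell, away from the external quencher. Treating this as a Boltzmann distribution with apparent charge z gives

ln(F/F0) = |z| × ΔV/25.4 mV.

The fluorescence span is fixed by observation, so the fitted |z| varies inversely with the voltage span assigned to the buffers. Halve that span and |z| doubles, halving every converted response without spoiling the fit.

This is the danger when a and b are borrowed from other cells. Overstated values compress the span and can push |z| from about 0.7 to 1 or more. Without measured ratios, one would fit the Nernst relation above 10 mM K⁺, which itself requires potassium to dominate.

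Here, however, a and b were determined on the same batch in the same buffers. The span reflects these cells, and her intended GHK calculation is appropriate. She proceeds as follows.

1. She calculates V for each buffer and subtracts the value at 5 mM K⁺ to obtain ΔV.
2. She subtracts background and takes F0 at 5 mM and each F at its plateau, about 30 seconds after the change, with dye and quencher constant.
3. She regresses ln(F/F0) on ΔV, checks linearity, and multiplies the slope by 25.4 mV to obtain |z|.
4. She inverts the dye relation for alanine, giving ΔV = (25.4 mV/|z|) × ln(F/F0).

The result is the depolarisation from baseline, and it needs no further rescaling.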